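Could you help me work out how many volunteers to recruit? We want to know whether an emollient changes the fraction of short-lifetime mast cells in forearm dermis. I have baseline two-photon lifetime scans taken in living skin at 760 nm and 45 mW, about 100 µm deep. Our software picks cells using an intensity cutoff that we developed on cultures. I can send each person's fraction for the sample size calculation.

Most people would put those fractions straight into a power calculation, but yours may be inflated. In living dermis, short-lifetime cells are roughly 2.5 times brighter than long-lifetime ones, the reverse of unsensitized cultures, so your cutoff probably favors them. First measure both groups at matched depths. Staying at 45 mW, multiply your scan time by the photons a fit needs divided by those a long-lifetime cell gives. Lower the cutoff to include faint, granular cells, and rescan until the fraction stops falling. Calculate recruitment from the mean and spread of those new baselines.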